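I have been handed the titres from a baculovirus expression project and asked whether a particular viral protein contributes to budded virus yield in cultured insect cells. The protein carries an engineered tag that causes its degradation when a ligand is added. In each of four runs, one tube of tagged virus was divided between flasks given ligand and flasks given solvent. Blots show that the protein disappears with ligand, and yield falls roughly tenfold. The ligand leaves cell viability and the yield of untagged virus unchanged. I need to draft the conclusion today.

The usual move is to compare yields and credit the targeted protein, and its weakness is that a mutant and its repaired control may differ at other sites too. That happens when two stocks have separate histories of plaque purification and passage. With such a pair, I would want both genomes sequenced in full before assigning a cause.

Here, though, both arms of every run came out of one tube. Whatever stray mutations that stock carries went equally into the treated and untreated flasks, so a difference in viral background cannot account for the gap. Sequencing to match the arms would tell me nothing. The untagged virus and viability controls also argue against a general effect of the ligand.

I will therefore do the standard analysis. For each run, I will subtract the log titre with solvent from the log titre with ligand, then average those differences and calculate a confidence interval. If it lies below zero, I will write that depleting this protein lowers budded virus yield in these cells, giving the fold change.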